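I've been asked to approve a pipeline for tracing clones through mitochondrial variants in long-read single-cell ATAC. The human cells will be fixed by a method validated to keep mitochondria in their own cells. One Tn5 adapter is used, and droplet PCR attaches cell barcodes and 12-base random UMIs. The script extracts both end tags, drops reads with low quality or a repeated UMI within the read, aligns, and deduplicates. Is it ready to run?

My first thought would be mitochondrial DNA leaking between cells, but the validated fixation covers that. I'm less comfortable with a filter that rejects agreement between two parts of the same molecule. It assumes that neither part can be made from the other, yet a strand with mutually complementary ends can prime on itself.

With one adapter, every strand of ours has such ends. An untagged end probably bends back and picks up a copy of the barcode and UMI already on that strand. The script would treat this as a defect and could discard up to about half our usable reads. I'd lose depth in every cell, and miss the low-frequency variants that separate clones.

The filter has to go before we run. I should expect most dual-barcode reads to repeat their UMI, perhaps 80%, and treat them as normal. That proportion rests on a single platform, so I'll measure ours.

I'll orient the two tags alike, reconcile the cell barcodes, and set aside irreconcilable pairs. Exact UMI identity is too strict, because at 2% error two true 12-base copies agree perfectly only about 62% of the time. Instead I'll pick an edit distance that few within-cell shuffled pairs achieve. I'll keep matched, unmatched and single-barcode reads, correct UMIs against each other only in the first class, and deduplicate on cell barcode and insertion coordinates.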